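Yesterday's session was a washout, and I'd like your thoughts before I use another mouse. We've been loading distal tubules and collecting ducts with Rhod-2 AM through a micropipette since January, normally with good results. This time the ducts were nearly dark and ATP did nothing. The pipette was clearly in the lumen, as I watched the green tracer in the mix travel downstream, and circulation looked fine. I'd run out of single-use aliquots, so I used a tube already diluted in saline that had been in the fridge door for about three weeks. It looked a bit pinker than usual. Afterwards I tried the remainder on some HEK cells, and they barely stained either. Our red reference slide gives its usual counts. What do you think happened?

Your Rhod-2 AM almost certainly hydrolysed during its three weeks in saline. Once water removes the AM groups, the dye can no longer cross cell membranes, so it simply washes down the lumen. The HEK result is the strongest evidence, because the same tube failed with no kidney or micropipette involved. The tracer confirms delivery, the slide shows that the red channel works, and the pinker colour fits hydrolysis too. With so little dye inside the cells, you wouldn't have seen an ATP response, so there's no reason to change your surgery or imaging.

Discard that tube and dissolve a new vial in anhydrous DMSO at your usual stock concentration, typically 2 to 5 mM. Freeze single-use aliquots at −20°C, dark and with desiccant, and let each reach room temperature before opening so that moisture doesn't condense inside. Add Pluronic and saline only just before loading, and use the mix within an hour or two.

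Before the next mouse, test the new stock on HEK cells at 2 to 5 µM for 30 minutes. Wash, allow another 20 minutes for de-esterification, and add 100 µM ATP. Clear staining and a prompt rise mean you can go ahead with your normal protocol. If that also fails, suspect damp DMSO or a badly stored vial, and try an unopened bottle and another lot.

It's worth keeping one unopened vial of dry dye in reserve, so that running out of aliquots only costs you ten minutes.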